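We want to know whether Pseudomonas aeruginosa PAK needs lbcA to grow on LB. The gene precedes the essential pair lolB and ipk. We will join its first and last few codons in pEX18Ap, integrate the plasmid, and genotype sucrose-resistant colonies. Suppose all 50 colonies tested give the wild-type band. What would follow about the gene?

The usual reading is that lbcA is essential, but that confuses recovering one allele with surviving without the protein. In PAK, lbcA is dispensable: exchange yields a co-oriented aacC1 replacement, yet neither the reversed replacement nor the in-frame deletion. This contrast reflects practical experience, without tallied attempts.

Each integrant resolves to wild type or mutant. If mutants make up a fraction f of surviving segregants, the chance of missing them in n colonies is (1 − f)^n.

Essentiality gives f = 0. So would a deletion that removed an internal promoter needed for lolB and ipk. Alternatively, mutants might just be rare: a hypothetical f of 0.02 leaves about 36% of 50-colony screens empty. A co-oriented cassette addresses both possibilities, since it brings a promoter and can be selected.

Hence build both alleles, resolve them in parallel without gentamicin, and genotype about 50 segregants apiece. Use any in-frame mutant after checking downstream expression. Expect to get only the replacement, in which case verify it, retain the cassette, and complement with lbcA alone.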